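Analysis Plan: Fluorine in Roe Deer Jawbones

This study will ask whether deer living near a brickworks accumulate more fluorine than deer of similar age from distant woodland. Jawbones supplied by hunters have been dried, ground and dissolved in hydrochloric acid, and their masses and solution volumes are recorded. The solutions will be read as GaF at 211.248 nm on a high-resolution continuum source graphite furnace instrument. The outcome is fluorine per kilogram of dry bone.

Vaporization temperature will be fixed first, at the lowest setting that reliably forms GaF. Although bone mineral invites strong heating, 1600 °C would intensify phosphate overlap and could let calcium depress recovery by roughly a fifth, probably as CaF. Aqueous calibration would leave both biases in place.

Using excess gallium, palladium–zirconium modifier and 500 °C pyrolysis, we will scan a standard and pooled bone solution across 1000–1600 °C. We will adopt a setting just above the response maximum, anticipated to be 1300 °C. Because supporting evidence is limited, recovery will be tested with and without calcium and phosphate at the levels in diluted bone.

Solutions will be diluted toward 0.1 mg/L fluoride, and further if structured phosphate background persists and the blank allows. Each will be measured with and without a 0.1 mg/L addition at equal dilution. Integrated absorbances will give c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample), which corrects sensitivity but not overlap.

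Repeated blanks and electrode checks will precede conversion to mg/kg and the age-adjusted comparison of sites.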